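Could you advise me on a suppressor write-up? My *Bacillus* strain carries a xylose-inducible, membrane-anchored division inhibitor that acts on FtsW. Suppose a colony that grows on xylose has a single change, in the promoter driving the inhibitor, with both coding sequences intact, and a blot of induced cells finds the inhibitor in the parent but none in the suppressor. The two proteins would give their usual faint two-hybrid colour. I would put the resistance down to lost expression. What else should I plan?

Build the write-up around the promoter change and the blot, showing the induced parent and a loading control beside the suppressor.

Faint two-hybrid colour needs a second look when a target has a transmembrane substitution and the colour is your evidence that it still binds. With YneA and FtsW, that colour can stay unchanged although recruitment fails. Both of your coding sequences are wild type, however, and the inhibitor is absent, so there is no altered protein to retest. Skip further binding assays and report resistance through loss of inhibitor expression.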